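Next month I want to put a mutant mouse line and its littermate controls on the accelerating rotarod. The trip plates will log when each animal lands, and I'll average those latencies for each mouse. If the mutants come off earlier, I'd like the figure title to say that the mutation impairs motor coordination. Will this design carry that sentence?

My trip plates only register the landing. A mouse can stop walking, cling and ride around the rod while its timer keeps counting, so earlier falls alone won't justify the word "coordination." Young adult Myt1l+/- mice on C57BL/6N fall early with no detectable change in time to their first passive rotation. I need to check whether my line does likewise. Simply stopping at that rotation could hide the phenotype.

I'll run three trials daily for two days, at least an hour apart. Each gets a time for the first full passive turn, a time for the fall or 300-second limit, and a count of turns. Trials without turns get a zero count and the end time in both columns.

Equal genotype gaps in those columns would place the difference before clinging. A gap only in falls would place it afterward, provided the first-rotation confidence interval rules out a meaningful deficit.

If a late gap disappears among same-sex animals of similar weight, I'll suspect weight. Otherwise, grip and beam tests come next. My working title will say "reduced rotarod performance."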